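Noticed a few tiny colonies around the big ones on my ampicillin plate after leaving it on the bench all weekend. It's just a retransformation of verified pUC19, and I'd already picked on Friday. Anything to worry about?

No, those are almost certainly satellite colonies. The big colonies release beta-lactamase, which destroys the ampicillin nearby and lets untransformed cells grow. A weekend on the bench is plenty of time for that, and it has no bearing on what you picked on Friday.

Carry on with your cultures or minipreps as planned. If you need to pick again, take the centre of a large colony and restreak it on a fresh ampicillin plate, where any satellites carried along won't grow on their own.

Next time, wrap the plate and put it in the fridge after about 16 hours of growth. Carbenicillin at 100 µg/mL also gives fewer satellites if they become a nuisance.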